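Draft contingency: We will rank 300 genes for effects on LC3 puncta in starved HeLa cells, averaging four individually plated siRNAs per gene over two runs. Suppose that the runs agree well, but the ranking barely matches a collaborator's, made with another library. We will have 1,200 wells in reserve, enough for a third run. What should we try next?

Comments: A result that survives repetition but changes with the reagents points to errors built into those reagents. More repeats only estimate such errors more precisely.

Off-target silencing is the likely culprit, so a third run would empty the reserve and reinforce the same doubtful order. You need more sequences, and pooling makes them affordable. Four siRNAs together can score a gene as reproducibly as their separate mean, probably by diluting each one's stray effects. Not every lab finds this, so verify it for puncta.

1. Pool the existing siRNAs for a subset, in duplicate. Compare pools and singles against the collaborator's averaged scores.
2. Unless singles clearly do better, pool four new siRNAs per gene equally, at 20 nM total.
3. Run these twice, using 600 wells, normalize within plates and combine with the original gene scores.
4. Test the leaders with further sequences individually.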